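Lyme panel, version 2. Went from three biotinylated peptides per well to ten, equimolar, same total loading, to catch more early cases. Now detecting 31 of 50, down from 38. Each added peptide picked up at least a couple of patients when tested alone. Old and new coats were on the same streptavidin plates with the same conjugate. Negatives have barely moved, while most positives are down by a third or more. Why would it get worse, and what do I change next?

Most likely you diluted your best peptides. Each went from a third of the coat to a tenth, and early sera often recognize only one or two, so the extra coverage doesn't repay the lost signal. A mix typically reads below a serum's best single peptide even with antigen in excess, probably because lower density weakens multivalent binding. Weak hits vanish first, but the loss varies between assays, so check it in yours. Less likely, one new stock is taking more than its share of sites through free biotin or a concentration error, or is aggregating the mix.

1. Run the lost positives and a few negatives on the old mix, the new mix, and the original three at their new individual concentrations, topped up to the same total with an irrelevant biotinylated peptide. If the reduced trio drops too, dilution explains it.
2. If the trio holds up, add the new peptides back individually, then repurify or drop any that suppresses signal.
3. On the same plate, try the ten at 3.3 times the total loading. This helps only if the streptavidin has spare capacity.
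4. Otherwise, restore the original well and put the best two or three newcomers in a second. Choose them by how many of the 12 originally missed patients they detect well above cutoff, since their hits may duplicate ones you already had. Check that pool against its singles on the same sera.

If you need a single well, use multiplex beads with one peptide per bead set. Reset cutoffs for each pool and confirm the combined panel on fresh sera, because extra peptides can cost specificity.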